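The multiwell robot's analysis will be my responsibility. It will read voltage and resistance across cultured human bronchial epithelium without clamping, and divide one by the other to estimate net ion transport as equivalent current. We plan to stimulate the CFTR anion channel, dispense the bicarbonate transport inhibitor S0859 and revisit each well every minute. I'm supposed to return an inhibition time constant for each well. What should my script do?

Under short-circuit recording, S0859 gives human bronchial cultures a small, passing increase in current before the decrease. If that carries over to our unclamped wells, fitting from dispensing would mix the two, and sparse readings could hide the problem.

I need matched wells with CFTR blocked by 10 µM CFTRinh-172, receiving either S0859 or solvent. I'll read these and some test wells as rapidly as possible, with secretion positive. Matching controls and no early rise in test wells would let me fit straight after mixing.

Otherwise, I'll time the transient and try I(t) = I∞ + A·exp(−t/τ) on later points, estimating plateau I∞, amplitude A and apparent time constant τ. I won't subtract any blocked trace that finishes below baseline, since that would cancel real inhibition.

Our technician asks, "How much can we trust the trimmed fit, and what if it doesn't work?"

It hasn't been validated, so I'll accept τ only if a later start leaves it stable. If it drifts, or the transient hides most of the decline, I'll return only each well's plateau drop.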